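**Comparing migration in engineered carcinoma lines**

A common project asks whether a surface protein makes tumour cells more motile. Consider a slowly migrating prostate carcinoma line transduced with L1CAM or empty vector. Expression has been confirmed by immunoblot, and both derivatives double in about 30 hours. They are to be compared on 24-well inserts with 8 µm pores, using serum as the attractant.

Seed lightly and fix early, even though the line is slow. Heavy seeding and long incubation allow dissociated cells to reaggregate on the membrane. The more adhesive line is then retained above it, and a gain in motility can be recorded as a loss.

Prepare both lines at 2 × 10⁴ cells per insert, which gives about one-tenth coverage, and at 2 × 10⁵, which gives roughly full coverage. Try 4, 8 and 16 hours, inspecting each upper face before swabbing. Select the first time with countable migration and mostly single cells in both sparse cultures. Remedy low counts first by scoring whole membranes and adding inserts.

Calculate the L1CAM-to-vector ratio for each density at the same time point. When the ratios diverge, report them separately and use the sparse value to describe individual motility.

Reversal is not established as general, and the density at which it begins is unknown, so each new pair of lines needs both conditions. Sparse seeding is inappropriate when the aim is to measure collective migration.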